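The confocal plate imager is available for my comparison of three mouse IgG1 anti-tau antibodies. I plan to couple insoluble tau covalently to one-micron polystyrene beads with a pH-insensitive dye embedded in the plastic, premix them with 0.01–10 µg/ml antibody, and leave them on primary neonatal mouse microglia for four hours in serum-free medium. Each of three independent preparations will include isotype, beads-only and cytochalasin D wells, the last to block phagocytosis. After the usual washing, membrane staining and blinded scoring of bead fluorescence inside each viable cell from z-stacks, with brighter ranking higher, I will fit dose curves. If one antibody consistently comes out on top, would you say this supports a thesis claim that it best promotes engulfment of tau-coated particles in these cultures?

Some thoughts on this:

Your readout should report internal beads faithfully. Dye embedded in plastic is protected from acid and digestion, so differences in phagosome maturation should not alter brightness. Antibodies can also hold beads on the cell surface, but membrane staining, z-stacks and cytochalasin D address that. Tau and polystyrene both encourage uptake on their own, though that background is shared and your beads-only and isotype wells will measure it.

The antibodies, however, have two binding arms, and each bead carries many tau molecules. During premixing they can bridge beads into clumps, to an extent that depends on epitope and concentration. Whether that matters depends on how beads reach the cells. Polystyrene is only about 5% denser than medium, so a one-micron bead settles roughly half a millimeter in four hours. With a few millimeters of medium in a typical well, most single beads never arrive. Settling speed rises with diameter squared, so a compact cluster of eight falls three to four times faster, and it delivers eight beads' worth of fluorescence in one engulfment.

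Would that undermine the sentence you want to write? Beads that enter as a cluster have still been engulfed. Clumping would matter if you claimed more separate uptake events or stronger receptor signaling, but you claim only that an antibody gets more tau-coated particles engulfed in these cultures. Bridging also tends to fall away as antibody saturates the beads, so a lead that holds across a thousandfold dose range is less likely to rest on it. Any gross aggregates will be visible in the stacks you are already collecting.

Your wording needs internal brightness to track the number of particles taken in. Because the polystyrene and its dye persist whatever happens to the tau coat, that should hold throughout the four hours.

Yes, go ahead as planned. If one antibody leads consistently across the dose curves in all three preparations, I am confident that this supports calling it the best of the three at promoting engulfment of tau-coated particles in these cultures.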